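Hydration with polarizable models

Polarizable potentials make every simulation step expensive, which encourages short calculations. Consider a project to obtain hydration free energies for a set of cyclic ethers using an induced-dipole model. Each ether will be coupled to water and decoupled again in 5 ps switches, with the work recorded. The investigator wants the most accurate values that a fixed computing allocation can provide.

First test enveloping distribution sampling against linear coupling, which dissipates more in ordinary fast hydration switches. Polarizable models may behave differently.

Keeping soft cores, use U = −(kT/s) ln[(1−λ)exp(−sU_A/kT) + λexp(−s(U_B−E)/kT)], with E = (1−λ)μ_A + λμ_B and s = −10kT/(|μ_A−μ_B| + 2σ_A + 2σ_B). Here μ and σ are each end state's mean and standard deviation of U_B−U_A. Add μ_B to the A-to-B free energy.

Run 50–100 matched switches each way per method. Choose enveloping if (⟨W_forward⟩ + ⟨W_backward⟩)/2 falls well beyond bootstrap error and the forward and negated backward works overlap. Failing that, lengthen the linear switches until theirs overlap.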